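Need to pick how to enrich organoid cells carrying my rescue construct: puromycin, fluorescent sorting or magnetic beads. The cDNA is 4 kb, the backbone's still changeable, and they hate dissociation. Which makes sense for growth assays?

Use puromycin. It enriches organoids in the matrix, whereas sorting and beads both need another dissociation to single cells, and uneven recovery could distort your growth assay.

Assuming lentivirus, I'd use EF1a driving cDNA-P2A-PuroR, which ties resistance to expression of your protein. That comes to roughly 8 kb including the LTRs, which packages, though you should expect lower titer and concentrate the virus. The short EFS promoter saves about 1 kb at the cost of weaker expression. If your protein needs a native C terminus, use an IRES or separate PGK-PuroR, since P2A leaves a tail.

- Run a kill curve on untransduced organoids in matrix, covering 0.25 to 4 µg/mL. Take the lowest dose that kills everything in 3 to 5 days, often 1 to 2 µg/mL.
- Transduce small fragments by spinning at about 600 g for an hour at 32°C, then incubate for 3 to 4 hours before embedding. Include 10 µM Y-27632 for the first 2 to 3 days.
- Start selection around day 3, once they have re-formed, and continue until the untransduced control is dead.
- Keep selecting through one or two mechanical passages, since fragments produce mosaic organoids, then confirm protein expression and freeze stocks.
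- Remove puromycin a few days before the assay. Seed similarly sized fragments and normalize growth to each well's day 1 organoid area.

Put both mutant and wild-type organoids through the same selection with a control vector, so you know what full rescue looks like. Use early passages from two or three independent transductions, because culture favors whichever expression level grows best.

Sorting is better if you need a defined expression level and can allow a passage or two for recovery. Beads are mainly worthwhile if neither drug selection nor sorting is available. If constant expression proves toxic, switch to a doxycycline-inducible cDNA with constitutive resistance, putting rtTA on a second vector to save space.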